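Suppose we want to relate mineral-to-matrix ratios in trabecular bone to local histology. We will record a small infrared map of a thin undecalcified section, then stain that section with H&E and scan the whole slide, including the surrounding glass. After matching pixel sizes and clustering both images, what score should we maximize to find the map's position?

Two images of one section should agree on where tissue is absent, whereas the correspondence between their tissue clusters is unknown. Mutual information treats all pairings alike:

MI = Σ p(i,j)·log[p(i,j)/(p(i)p(j))],

where p(i,j) is the fraction of pixels with spectral label i and stain label j. In small-field infrared searches it tends to peak in broad background areas, even when background is separately labeled.

To build in what we know, call background 0 in both images. Let b = p(0,0), and let m total the pairs containing exactly one 0. In the logarithm's numerator only, multiply those mismatched entries by 1−α and transfer the removed amount, αm, to b. Mismatches then contribute an extra m·log(1−α), and shared background an extra b·log[(b + αm)/b]. Tissue pairings stay free. This gives restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b),

with the last term zero for b = 0.

The algebra does not prove better placement, so register a few known bone fields at α = 0 and 0.25. If 0.25 recovers them, maximize that score for the remaining maps.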